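# Measure stutter when changing polymerase for repeat sequencing

When you amplify short tandem repeats (STRs) for sequencing, polymerases with similar features, each in its own buffer, can differ twofold in stutter. Choosing by fidelity or a DNA-binding domain misses this. In SiMSen-Seq of human tetranucleotide STRs, four barcoding cycles attach unique molecular identifiers (UMIs) before 27 adapter PCR cycles. Barcoding with Platinum SuperFi II gives about twice the n−1 stutter (reads one repeat short) of Phusion Hot Start II, although both proofread and carry a binding domain. For this pair, the barcoding choice matters more than the adapter choice, even before UMI consensus. Consensus cuts stutter about threefold but, on average, leaves the twofold gap.

Fidelity is a poor guide because it measures misincorporation, whereas stutter comes from strand slippage. One possible explanation for the gap is how each enzyme binds and extends DNA; another is the buffer, which also differs, as does the hot-start reagent. The gap probably survives consensus because early errors take over UMI families. However, unpurified barcoding mix makes up a third of the adapter reaction, so carried-over buffer or enzyme may also act there.

For this assay, copy the whole Phusion package before varying its parts. Barcode in 10 µL with 0.1 U Phusion Hot Start II, its 1X buffer, 2.5 mM MgCl₂, 0.5 M L-carnitine, 0.2 mM dNTPs, 40–100 nM of each primer and 1 ng DNA. Run 98 °C for 3 min; four cycles of 98 °C for 10 s, 59 °C for 6 min and 72 °C for 30 s; then 72 °C for 30 s. Transfer 8 µL into a 25 µL SuperFi II adapter PCR. Expect roughly 5% n−1 stutter before consensus and 1–2% after, averaged across loci.

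To check candidates, barcode 1 ng of the same known single-source DNA with each, hold the adapter mix fixed, and score stutter before and after consensus. Also score the fraction of reads assigned to STRs, since some products yield almost none in barcoding. Recheck new lots, as SuperFi II's consensus stutter can vary between laboratories, possibly through lot differences.

Don't assume that the ranking carries over to other repeat unit lengths, single-step PCR, or protocols that purify or dilute further between steps. If you call alleles without consensus, compare adapter mixes too, since they can also differ twofold.

Fidelity remains a useful guide to consensus base substitutions, where both products do well. When stutter limits your calls, choose enzyme and buffer together by measured stutter and STR yield, starting with the barcoding step.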